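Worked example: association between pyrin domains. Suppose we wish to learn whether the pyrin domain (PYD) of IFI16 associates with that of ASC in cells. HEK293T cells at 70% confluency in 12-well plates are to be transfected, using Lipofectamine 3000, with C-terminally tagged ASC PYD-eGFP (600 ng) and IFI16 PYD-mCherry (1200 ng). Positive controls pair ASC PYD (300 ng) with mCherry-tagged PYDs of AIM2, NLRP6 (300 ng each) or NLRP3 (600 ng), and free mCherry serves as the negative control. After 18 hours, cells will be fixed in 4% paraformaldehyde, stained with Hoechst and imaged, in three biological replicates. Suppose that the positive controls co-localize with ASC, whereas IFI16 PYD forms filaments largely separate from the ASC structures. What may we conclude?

The obvious reading is that IFI16 PYD assembles with itself but does not appreciably associate with ASC PYD. The positive controls show that the assay can detect PYD partnerships, and the IFI16 filaments show that the fusion is expressed and able to polymerize.

We might wonder whether using 1200 ng of IFI16 plasmid, two to four times the control amounts, drove self-assembly at the expense of binding ASC. For that to explain the result, the extra protein would have to hide an otherwise effective interaction. Yet higher concentrations generally favour binding, and self-assembly is how sensor PYDs recruit ASC: their filaments provide the template from which ASC polymerizes. More IFI16 filaments should therefore offer more chances for association. Moreover, ASC plasmid was also raised, leaving the same 2:1 ratio as in the successful NLRP3 control.

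The plasmid dose is thus an unlikely explanation, and the first reading holds. Under these conditions, the isolated IFI16 PYD forms its own filaments and, unlike the PYDs of AIM2, NLRP6 and NLRP3, shows little or no co-assembly with ASC PYD.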